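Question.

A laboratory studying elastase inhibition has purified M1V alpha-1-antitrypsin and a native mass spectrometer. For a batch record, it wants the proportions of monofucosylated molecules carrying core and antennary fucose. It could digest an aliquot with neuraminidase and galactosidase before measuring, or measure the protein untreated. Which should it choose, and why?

Model answer. Digestion replaces the whole molecule with a reduced one, which can weaken any interaction that relies on the discarded parts. In M1V, desialylation abolishes the advantage that core fucose gives in forming elastase complexes, probably because the fucose acts through the glycan's tips.

That loss will occur in this aliquot too, but it misleads only someone measuring binding. The record asks where the fucose is attached, and neither enzyme removes or moves it.

The laboratory should therefore digest. Untreated, the two isomers have the same mass. After digestion, antennary fucose protects one galactose, leaving that isomer 162 Da heavier than the core isomer. Comparing those peaks, among molecules with the same branching, estimates the proportions.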